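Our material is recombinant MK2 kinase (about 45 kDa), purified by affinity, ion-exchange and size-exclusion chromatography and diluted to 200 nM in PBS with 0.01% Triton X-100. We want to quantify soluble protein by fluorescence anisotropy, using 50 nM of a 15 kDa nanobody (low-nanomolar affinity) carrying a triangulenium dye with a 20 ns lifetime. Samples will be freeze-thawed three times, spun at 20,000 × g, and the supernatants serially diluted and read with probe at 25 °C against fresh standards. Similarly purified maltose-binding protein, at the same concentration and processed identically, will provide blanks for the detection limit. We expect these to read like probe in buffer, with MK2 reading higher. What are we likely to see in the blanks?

The blanks will differ from probe in buffer only if something in them changes the probe's rotation or adds polarised light.

A 15 kDa nanobody has a rotational correlation time of about 6 ns, compared with about 25 ns for the 60 kDa complex. With a 20 ns lifetime, the Perrin equation gives roughly 0.23 and 0.55 of the limiting anisotropy. Local dye motion may reduce both, but MK2 should read higher, and any substantial binding in the blanks would also show.

Maltose-binding protein is not the nanobody's target, and its concentration is at most 200 nM. Even a nonspecific interaction with a dissociation constant of 100 µM would occupy only 0.2% of the probe. At about 8 µg/mL, the protein cannot appreciably change viscosity, and three purification steps followed by dilution leave little scope for contaminants that bind a 50 nM probe.

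Freeze-thawing could produce aggregates that scatter light or capture probe. However, the spin removes large particles, and any small survivors represent only part of an already tiny protein mass. Their scatter should be slight beside the emission of 50 nM dye, and serial dilution reduces it further.

Triton micelles could slow the probe by associating with the dye, but 0.01% is about 0.16 mM, somewhat below the critical micelle concentration of roughly 0.2 to 0.3 mM. Micelles formed as freezing concentrates the solution should disperse on thawing, before the probe is added. Any remaining detergent effect would be shared by probe in the same buffer.

None of these mechanisms is expected to separate the processed blanks from the buffer reference. The blanks should read like free probe within measurement noise, with no trend across dilutions, and the assay can proceed as planned using their variation to set the detection limit.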